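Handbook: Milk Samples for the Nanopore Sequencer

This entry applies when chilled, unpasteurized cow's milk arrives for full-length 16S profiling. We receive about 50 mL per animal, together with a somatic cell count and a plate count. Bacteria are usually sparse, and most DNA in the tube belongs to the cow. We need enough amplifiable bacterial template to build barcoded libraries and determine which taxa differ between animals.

1. **Before centrifuging anything, mix 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE.** This gives 30 mM EDTA and stops casein from clotting around the cells. Expect roughly three to four times the 16S qPCR signal obtained by briefly treating the pellet afterward, however adequate that treatment looks on paper.

2. Centrifuge at 13,000 × g for 20 minutes at 4 °C to collect the cells. Check that the pellet is not clotted, since residual casein probably impedes the protease.

3. Remove the fat and all but 1 mL of liquid. Resuspend, spin at 16,000 × g for one minute, and retain the pellet in 100 µL to concentrate it.

4. Add 880 µL quarter-strength Ringer's solution and 20 µL proteinase K (20 mg/mL). Hold at 55 °C for 30 minutes to expose host DNA. Spin at 5,000 × g for five minutes and discard the supernatant.

5. Destroy exposed DNA with 10 U DNase I in 100 µL magnesium-containing buffer for 20 minutes at 37 °C. Inactivate at 85 °C for 10 minutes to protect the bacterial DNA released next.

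6. Treat with lysozyme and mutanolysin, then proteinase K, for 30 minutes each. Bead-beat and column-purify. Enzymes alone often give poor yields, while beads alone underrepresent staphylococci and streptococci.

7. Check extracts against blanks by 16S qPCR. Total DNA is a poor guide because depletion should reduce it about tenfold.

8. Start with about 20 first-step and 10 barcoding cycles. Pool replicate reactions if needed, because 30 or more first-step cycles skew abundances and reduce diversity.

Keep the order fixed throughout a project. Support for the signal gain is limited, and EDTA's effect on community composition is untested. Check both on split milk, using template dilutions to reveal inhibition.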